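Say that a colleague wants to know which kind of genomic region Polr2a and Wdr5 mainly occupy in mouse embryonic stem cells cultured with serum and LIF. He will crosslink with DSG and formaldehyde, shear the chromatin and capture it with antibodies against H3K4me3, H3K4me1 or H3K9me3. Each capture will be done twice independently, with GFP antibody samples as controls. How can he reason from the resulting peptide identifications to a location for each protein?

Begin with what is captured. Crosslinking fastens proteins to nearby chromatin, so an antibody against a histone mark collects the proteins on fragments bearing that mark. H3K4me3 fragments represent promoters, H3K4me1 fragments enhancers and H3K9me3 fragments heterochromatin.

1. **Establish identity.** Spectra can match peptides by chance, so accept a protein only if its Mascot score reaches 50 in at least one mark capture.

2. **Estimate amount.** A more abundant protein generally yields more distinct peptides, but so does a larger one. Allowing for the number it could yield gives emPAI = 10^(observed peptides/observable peptides) − 1.

3. **Combine the captures.** Recovery varies between preparations, so for each mark calculate A = (first emPAI + second emPAI)/2. Call the greatest of the three averages M.

4. **Allow for sticking.** Beads and antibodies collect some protein nonspecifically. Demand M ≥ 5 × G for every GFP control value G, and discard cytoskeletal and cytoplasmic proteins.

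5. **Demand a preference.** Equal recovery with all marks would say nothing about location, so require M ≥ 3 × A for at least one other mark.

6. **Read the location.** The mark supplying M identifies the class of chromatin that brings down most of the protein, which is taken as its predominant location.

The last step assumes that the leading mark reflects where the protein binds. In these stem cells that assumption fails for the Polycomb complex PRC2, whose small excess with H3K4me1 turns a promoter binder into an apparent enhancer binder.

The colleague's targets, however, are Polr2a, the largest subunit of RNA polymerase II, and Wdr5, a core component of H3K4 methyltransferase complexes. Neither belongs to PRC2, and for both the promoter call from this calculation matches ChIP-seq. He should apply the six steps and report the locations they give.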